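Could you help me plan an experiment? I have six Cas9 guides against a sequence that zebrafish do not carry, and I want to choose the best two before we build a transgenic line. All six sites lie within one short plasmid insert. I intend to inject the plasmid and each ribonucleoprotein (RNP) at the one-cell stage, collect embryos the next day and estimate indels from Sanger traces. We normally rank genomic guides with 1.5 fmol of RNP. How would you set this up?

Isolate nuclei before you extract any DNA. Injected plasmid appears to remain largely unedited in the cytoplasm, so a whole-embryo lysate can make good guides look inactive.

Double your RNP to about 3 fmol. Deliver it into the yolk after injecting 10 pg of plasmid into the cell, so that nothing is cut in the needle.

At 24 hours, dechorionate and wash 20 embryos per guide. Homogenize them in 20 µL of ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). Spin at 10,000 × g for 8 minutes and save the supernatant. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat the sucrose step, keeping every spin at 4°C.

Digest the pellet with proteinase K, heat-inactivate, amplify with backbone primers and rank the guides with TIDE. The evidence for this approach is limited, so sequence the saved supernatant too and check that the nuclei show more editing.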